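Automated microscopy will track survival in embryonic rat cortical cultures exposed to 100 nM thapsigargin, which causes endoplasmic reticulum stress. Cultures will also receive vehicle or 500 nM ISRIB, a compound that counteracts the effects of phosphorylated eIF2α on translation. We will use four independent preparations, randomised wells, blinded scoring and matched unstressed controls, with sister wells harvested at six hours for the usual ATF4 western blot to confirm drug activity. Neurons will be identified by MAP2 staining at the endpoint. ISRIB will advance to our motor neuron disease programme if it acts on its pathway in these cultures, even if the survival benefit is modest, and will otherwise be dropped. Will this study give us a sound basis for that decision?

Your decision turns on whether ISRIB acts on its pathway, so the ATF4 blot carries more weight than the survival data. Four preparations might leave a modest survival benefit uncertain, but your rule tolerates that, and randomisation and blinding deal with bias. Endpoint MAP2 staining misses neurons that have already disappeared, but surviving counts can still be compared across matched wells. Neither issue undermines the decision.

What matters is whether ATF4 could stay high while the drug works. Phosphorylated eIF2α inhibits eIF2B, reducing the supply of initiation complexes, which lowers general translation and favours ATF4 translation. ISRIB stabilises active eIF2B, but its effect is overcome as phosphorylation rises. Thapsigargin inhibits the ER calcium pump essentially irreversibly, so six hours at 100 nM could leave your neurons in a range where only partial rescue is possible.

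Under partial rescue, the two outputs need not move together. General synthesis can rise as initiation complexes become available, whereas ATF4 falls only when enough ribosomes reinitiate early enough to be diverted by its inhibitory upstream reading frame. If ATF4 induction is near its plateau, useful translation could return with little change in the band. The band also reflects six hours of transcription and protein turnover, and pools neurons with any glia, which may respond differently. A clear fall would support drug activity, but an unchanged band would not establish inactivity, and that is the result on which you would drop the compound.

As written, then, the study risks wrongly rejecting ISRIB. I cannot say that ATF4 will stay high, since findings on this in neurons are mixed, but I think it plausible enough that the blot should not decide alone. Add a short puromycin pulse in sister wells at six hours and measure incorporation in MAP2-positive cells across your existing conditions. Agree beforehand that reproducible recovery of protein synthesis in stressed neurons counts as pathway activity, even with ATF4 unchanged. With that addition, you would have a sound basis for choosing.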